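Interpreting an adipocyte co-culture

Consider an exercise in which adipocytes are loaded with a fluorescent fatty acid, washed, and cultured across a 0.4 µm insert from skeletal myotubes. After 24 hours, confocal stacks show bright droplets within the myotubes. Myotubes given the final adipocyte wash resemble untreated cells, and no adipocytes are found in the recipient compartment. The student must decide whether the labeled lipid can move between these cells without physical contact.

The straightforward reading is correct: transfer occurs without contact. Inserts become misleading when an absent signal is taken to mean that cells must touch. Their pores may retain large vesicles or released lipid droplets, and unfiltered conditioned medium is then needed to reveal what was missed. In this exercise, however, the myotubes are labeled. Enough lipid crossed to be seen, as is reasonable for adipocytes, which release abundant fatty acids that travel on albumin. The membrane has not concealed transfer, and no further format is needed to answer the question.

The student should proceed with ordinary quantification. This means measuring intracellular fluorescence, subtracting the background of untreated myotubes, and summarizing the values across independent cultures. The wash control addresses leftover dye, the stacks establish that the label is internal, and inspection of the recipient compartment excludes stray donors.

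The report can state that contact is unnecessary and that at least some label travels in a form small enough to pass 0.4 µm pores. Identifying that form would be a separate experiment.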